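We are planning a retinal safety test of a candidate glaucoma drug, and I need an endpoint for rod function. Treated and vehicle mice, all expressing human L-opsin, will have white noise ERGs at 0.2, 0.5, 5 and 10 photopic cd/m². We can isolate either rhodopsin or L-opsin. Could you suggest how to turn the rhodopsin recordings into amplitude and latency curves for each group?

Classify polarity before measuring peaks. At 5 and 10 cd/m², expect the rhodopsin response to resemble an inverted cone response, nearly as large as the directly driven one. Scoring its trough could make a cone pathway effect look like rod toxicity.

Record both stimuli, and cross-correlate each recording with its pigment's excitation. Using signed correlation, compare every rhodopsin waveform with the dimmest one and the negated L-opsin waveform at matching luminance. Build curves from rod-shaped responses exceeding noise, and report inverted levels separately. Other laboratories' evidence is mixed, so locate the reversal in your vehicle group.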